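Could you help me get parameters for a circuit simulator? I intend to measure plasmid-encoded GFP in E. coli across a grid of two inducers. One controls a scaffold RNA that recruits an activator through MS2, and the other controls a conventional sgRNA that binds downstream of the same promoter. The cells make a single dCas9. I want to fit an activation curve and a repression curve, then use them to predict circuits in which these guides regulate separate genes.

Settle the guide design before fitting, because these curves would not describe independent parts. A plain sgRNA strongly reduces scaffold-driven activation even with nothing to bind, so your repression curve would absorb an effect unrelated to its site. On a shared gene, activation is also very weak with the sgRNA uninduced. Both errors would carry into your predictions.

1. Put the activating guide's MS2 scaffold on the repressing guide. This recovers activation and removes the targetless interference, while downstream binding still represses.
2. Build a control reporter without the repression site. Findings vary among labs, so you need your own evidence.
3. Run both reporters across the grid, including no inducer, each alone and both.
4. Confirm that the control's activation holds as the repressing inducer rises, and that the full circuit activates about as well as the control without that inducer.

Measure repression afresh, because plain sgRNA values may not transfer. Repeat the check if you move to circuits with many guides, where the fix is untested. Fit the simulator to matched-scaffold data that pass these comparisons.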